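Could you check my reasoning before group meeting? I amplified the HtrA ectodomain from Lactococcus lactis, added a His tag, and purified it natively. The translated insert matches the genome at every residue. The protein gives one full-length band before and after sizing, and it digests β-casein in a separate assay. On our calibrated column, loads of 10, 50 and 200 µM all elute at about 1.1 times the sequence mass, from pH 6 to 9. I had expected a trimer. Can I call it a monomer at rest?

Yes, report a monomer. These assignments become doubtful when the catalytic serine has been replaced with alanine, because that substitution can itself change how an HtrA assembles. Your insert matches the genome, so you have already measured the wild type, and it is intact and active. No further construct is needed.

Present the calibration, overlaid traces, gel and casein digest. A ratio slightly above one suits a flexible monomer, and Gram-positive HtrA ectodomains need not be trimers. State that your conclusion covers the soluble, substrate-free ectodomain, since the membrane-anchored enzyme may assemble.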